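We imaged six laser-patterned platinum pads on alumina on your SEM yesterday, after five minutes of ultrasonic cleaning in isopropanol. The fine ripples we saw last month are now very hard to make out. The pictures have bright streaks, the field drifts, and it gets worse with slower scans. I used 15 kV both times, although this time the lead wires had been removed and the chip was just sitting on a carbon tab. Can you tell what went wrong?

This sounds like charging, and your ripples are probably still there. Last month the lead wires most likely grounded the pads. Without them, each pad is a metal island on insulating alumina, and the carbon tab only touches the underside. The accumulating charge deflects the beam and causes bright streaks and drift, and slower scans make it worse by delivering more charge to each spot per pass.

For the next session, connect every pad to the stub. Run copper tape with conductive adhesive, or a line of silver or carbon paint, from each old wire attachment point over the chip's edge, and let any paint dry fully. A metal spring clip is better if the pads must stay clean for electrochemistry. Before loading, check with a multimeter from an untextured part of each pad to the stub. Expect a few ohms through metal and more through carbon. Covering nearby bare alumina with grounded foil also helps.

Start at about 5 kV with a small probe current and a short working distance, and average fast frames. That usually shows fine ripples better than 15 kV, though take one image at last month's settings for comparison. Leaving one pad ungrounded at first gives you a quick test, since it should still streak while the others settle.

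If you can't attach anything, try 1 to 2 kV, or low vacuum mode if available. A few nanometers of sputtered coating is the last resort, for a spare only, because it shorts the pads together and alters their surface.

Only suspect the cleaning if the image is steady and sharp and the ripples still look faint. A dried solvent film can veil them, which a rinse in fresh isopropanol and a nitrogen dry should fix. Sonication can also remove loose surface deposits, but ripples formed in solid platinum normally survive it.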